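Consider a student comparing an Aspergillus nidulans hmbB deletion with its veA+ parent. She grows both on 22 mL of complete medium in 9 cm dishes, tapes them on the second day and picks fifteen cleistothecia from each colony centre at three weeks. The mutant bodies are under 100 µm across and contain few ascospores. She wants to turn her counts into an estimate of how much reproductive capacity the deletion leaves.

Each count results from three things: whether a body could develop fully, where it grew and how long it had to fill.

Full development in this mutant apparently requires intermediate oxygen restriction. Tape seems to restrict too much, and ordinary unsealed plates too little. The parent tolerates both, so dividing by its count cannot cancel the effect. She should therefore use 40–45 mL per dish, unsealed throughout, in darkness at 37 °C. This reasoning is inferred from limited evidence, so she should retain the other two setups as checks.

Even then, full-sized bodies are few and form at the perimeter. It follows that she must leave free edges, sample there and record each size class's frequency separately, counting spores from at least ten cleaned bodies individually.

Filling takes four to six weeks, during which viability falls towards zero. Hence she should harvest separate plates at two, four and six weeks, with four as the compromise.

Finally, percentage viability equals 100 × colonies / ascospores plated. With perhaps under one spore per thousand alive by week four, she should plate at least 100,000.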